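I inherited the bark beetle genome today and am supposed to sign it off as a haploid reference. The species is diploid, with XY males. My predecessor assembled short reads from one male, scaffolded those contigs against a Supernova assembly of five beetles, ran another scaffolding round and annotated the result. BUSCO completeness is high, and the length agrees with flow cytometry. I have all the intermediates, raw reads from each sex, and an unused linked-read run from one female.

First I need to know how that five-beetle guide was exported. Megabubbles holds both haplotypes, and scaffolding can insert them as separate loci even when the contigs are clean. If that was used, I expect many or most complete BUSCOs to be falsely duplicated. High completeness would conceal this, and flow cytometry cannot clear the assembly because it includes unassembled repeats.

My priority is a trustworthy replacement guide. I will export the female's run as pseudohap2 and keep one file. Re-exporting the pool is an untested remedy. Her file could still hold spare alleles, so I will look for duplicated BUSCOs, half-depth regions and length beyond her k-mer estimate, then run Purge Haplotigs and recheck if indicated.

Then I can audit the old build.

1. I will run BUSCO on every input and intermediate to see where duplication enters. Copies occurring mostly in pairs would fit retained haplotypes.
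2. I will score the annotation with one isoform per locus, since later scaffolding can hide duplication from genome mode.
3. I will compare length, excluding scaffolds under 250 bp, with a single beetle's k-mer estimate. Pooled reads can inflate that estimate.
4. I will label BUSCOs as duplicated or single-copy in the old build, map raw reads to the checked pseudo-haplotype, and calculate each gene's mean depth there, with and without mapping-quality-zero alignments. I will divide the duplicated group's median by the single-copy group's. Near one indicates artifacts, while near two supports real copies collapsed in the smaller assembly. A one-sided Kolmogorov-Smirnov test will compare the distributions.
5. To confirm that I can detect a twofold difference, I will check that X-linked genes have half the autosomal depth in males and equal depth in females.

If the copies are artifacts, I will rescaffold with the new guide, retain depth-supported duplicates and compare output with input before signing.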